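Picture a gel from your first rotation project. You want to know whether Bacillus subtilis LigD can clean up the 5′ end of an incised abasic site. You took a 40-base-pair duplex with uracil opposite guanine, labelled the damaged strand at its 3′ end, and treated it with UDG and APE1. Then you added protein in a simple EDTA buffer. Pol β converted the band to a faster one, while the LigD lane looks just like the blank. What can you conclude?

The guanine in that template has no partner, and nothing in your tube can give it one. Pol β removes dRP beside such a gap. This LigD needs the gap filled first, apparently so that the upstream end touches the downstream duplex. The cleavage itself requires no metal, but the synthesis before it requires both metal and nucleotide. Your blank-looking lane therefore cannot rule out a lyase.

So repeat the reaction with 0.6 mM MnCl₂ and no excess EDTA. Give one tube no nucleotide, another 10 µM dCTP and a third 10 µM CTP. Incubate 60 nM enzyme with 1 nM DNA for 30 minutes at 30°C, reduce with 100 mM fresh borohydride on ice, and run a 20% urea gel. Count adenylated and sealed strands as product too, and correct against no-enzyme lanes.

If you want to demonstrate metal independence, supply a nick that is already filled, with the dRP dangling from it. The filling requirement rests on endpoint gels with one enzyme, so running both substrates is a worthwhile check.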